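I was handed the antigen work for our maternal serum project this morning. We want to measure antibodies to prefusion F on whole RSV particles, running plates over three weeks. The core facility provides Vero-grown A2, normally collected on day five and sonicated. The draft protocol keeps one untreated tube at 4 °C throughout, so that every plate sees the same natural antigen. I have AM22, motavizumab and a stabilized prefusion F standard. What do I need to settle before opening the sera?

The refrigerated tube has to go. F refolds irreversibly without any treatment, so a sonicated stock may start with little prefusion F and have almost none three days later. I would mostly measure antibodies that bind refolded F. Since I need three weeks, I need a gentle harvest that is fixed while fresh.

First I need a readout. I will set up a sandwich ELISA with a capture antibody that blocks neither AM22, which sees prefusion F, nor motavizumab, which sees both forms. Samples get titrated beside the standard. For each detector, I will pick an absorbance in the linear range and multiply the standard concentration giving it by the sample's dilution factor at that absorbance. The AM22 concentration divided by the motavizumab concentration is my relative prefusion level.

Next I will ask the core for harvest times starting around 60 hours after infection, scraped and clarified cold, with no sonication. I will measure immediately and choose by ratio. Anything left unfixed gets used that day.

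Fresh material then goes into a formaldehyde series for 12–24 hours at room temperature, beside an untreated control. I expect a window of roughly 0.016–0.18%, with 0.05% a sensible candidate. At about 0.01% or less, decay continues, and at about 0.27% or more, both antibodies lose binding. Those limits rest on thin evidence, so I will take the middle of my own window, requiring a high ratio and retained total F. My labels will specify formaldehyde, to prevent confusion with formalin.

Afterward I will dialyze into 550 mM sodium chloride, since low salt may trigger refolding, freeze aliquots at −80 °C and have inactivation verified separately.

Finally, I will compare fresh, aged and fixed aliquots across the three weeks. If only AM22 fades while still detecting the standard, the conformation has changed. If both fade, I will suspect overfixation, lost antigen or failed capture.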